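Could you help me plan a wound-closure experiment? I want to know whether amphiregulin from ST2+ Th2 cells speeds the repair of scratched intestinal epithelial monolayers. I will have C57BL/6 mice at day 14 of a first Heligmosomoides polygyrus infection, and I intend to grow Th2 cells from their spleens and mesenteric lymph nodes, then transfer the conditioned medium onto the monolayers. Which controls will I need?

Grow the T cells in IL-2 plus IL-33, leaving out anti-CD3/CD28, IL-4 and anti-IFN-γ. This matters more than any scratch assay control. Standard polarization gives plenty of GATA3+ cells but almost no ST2 or amphiregulin, so you could wrongly conclude that these cells do nothing for repair. Anti-CD3/CD28 is the chief inhibitor, and ST2+ frequency and number fall even with IL-33 present.

Seed total CD4+ cells at 0.5 million/mL in complete RPMI 1640 with 10% FBS, 100 U/mL human IL-2 and 25 ng/mL IL-33 for five days. If you need more cells, add both IL-25 and TSLP at 25 ng/mL each, accepting a less well characterized product. Either alone brings no gain.

Before transferring medium, count live GATA3+ST2+FOXP3− cells and measure amphiregulin in the supernatant. The culture will be mixed, so assigning activity specifically to ST2+ cells requires sorting them.

Then compare wound closure in conditioned medium with amphiregulin-neutralizing antibody, conditioned medium with isotype control, and cell-free medium incubated with the same cytokines.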